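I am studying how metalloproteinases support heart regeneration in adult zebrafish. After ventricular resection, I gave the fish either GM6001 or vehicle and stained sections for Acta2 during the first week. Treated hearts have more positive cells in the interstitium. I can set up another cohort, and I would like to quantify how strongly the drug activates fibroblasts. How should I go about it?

Measure activation from fibroblast abundance and from postnb and fn1a/b expression within independently labelled fibroblasts. After resection, zebrafish fibroblasts induce these genes without detectably inducing acta2. The extra interstitial Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter, so your whole increase could belong to another cell type.

Use col1a2 or tcf21 reporter fish, collecting uninjured hearts and both treatment groups at three and seven days. Stain for Acta2 and nuclei, and include fli1a labelling because endocardium also transcribes col1a2. Vascular smooth muscle should stain as a positive control, but leave vessel-associated Acta2+ cells out of the count.

Score roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative. Divide double-positive cells by all Acta2+ cells to obtain the fibroblast share. Expect nearly zero, although this expectation rests on one reporter and one nonspecific inhibitor, so check with a second fibroblast marker.

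For now, report "more interstitial Acta2+ cells of undetermined identity" and explain that this does not demonstrate fibroblast activation. Even "myofibroblast-like" claims too much.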